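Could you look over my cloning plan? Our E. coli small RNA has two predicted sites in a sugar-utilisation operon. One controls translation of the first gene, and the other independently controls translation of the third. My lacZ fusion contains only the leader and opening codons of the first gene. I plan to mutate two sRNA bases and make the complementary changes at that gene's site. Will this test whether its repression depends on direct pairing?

Yes, it will. Repairing one site can mislead when the same sRNA bases match two sites in the message being measured, as with one OxyS mutant and nusG. Your second site governs another gene and is absent from your fusion, so it cannot affect this readout.

Assay the original and compensated fusions with empty vector, wild-type sRNA and mutant sRNA, and calculate repression against each fusion's own empty-vector activity. If the original responds only to wild-type and the compensated fusion only to mutant, accept direct pairing. Go ahead with the single-site construct.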